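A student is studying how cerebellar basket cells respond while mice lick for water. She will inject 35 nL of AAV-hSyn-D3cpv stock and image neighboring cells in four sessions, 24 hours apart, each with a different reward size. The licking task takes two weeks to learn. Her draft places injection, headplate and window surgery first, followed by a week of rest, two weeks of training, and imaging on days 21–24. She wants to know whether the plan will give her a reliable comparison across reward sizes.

A quick approval of this draft would wrongly assume that the labeled cells will still be there, and healthy, on day 21.

Question 1. What limits the schedule?

Answer. Cell survival limits it. Near such an injection, interneurons are bright by days 3–4 but may remain usable only until about day 6, or day 12 with mannitol. Their axons bleb, and death follows within a few days. Her sessions could be one to two weeks too late.

Question 2. How should she rebuild the calendar?

Answer. She should count injection as day 0 and work backward from a cautious deadline of day 5 without mannitol or day 10 with it. The latest start is deadline − (sessions − 1) × spacing. Without mannitol, that gives 5 − 3 = day 2, before the cells or mice are ready. With mannitol, it gives day 7, so days 5–8 leave two spare days.

She should implant the headplate in an earlier surgery and finish handling, habituation and task training before injecting. With protocol approval, she gives 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus. After about three days of recovery, she refreshes head fixation and maps cells on days 3–4 if the mice are well.

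Question 3. How can she confirm that the recordings came from healthy cells?

Answer. The timings have little evidence behind them and may shift with titer or window timing, so she first pilots her batch and dose. She takes stacks of the same cells every two to three days from day 3 and sets the deadline two to three days before any beaded axons, swollen somata or missing cells appear.

In the experiment, she counterbalances reward order, repeats stacks at every session and around day 11, and flags recordings made shortly before damage. She also inspects previously unimaged fields, where damage would argue against photodamage. Neither moderate brightness nor normal resting calcium can replace these checks.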